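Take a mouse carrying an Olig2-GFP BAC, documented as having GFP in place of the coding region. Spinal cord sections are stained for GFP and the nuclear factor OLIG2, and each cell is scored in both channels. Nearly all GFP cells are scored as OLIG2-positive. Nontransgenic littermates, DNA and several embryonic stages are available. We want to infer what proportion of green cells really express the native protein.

Let f be that proportion, and let r be the probability that a green cell without native OLIG2 stains anyway. Assuming native protein is always detected, the observed overlap is

P = f + (1 − f)r.

Reading P as f assumes that r is zero. But if the construct retains an in-frame OLIG2 fragment that the antibody binds, r approaches one, and so does P, whatever f is. Counting more cells cannot help.

We must therefore investigate r. Look for cytoplasmic staining that follows GFP and is absent from littermates. Sequence from the 5′ untranslated region into GFP, compare the translation with the immunogen, and stain other cells expressing any fusion found.

If they stain, we need a marker M that the reporter cannot mimic, such as SOX10. Let X be OLIG2 in nontransgenics or GFP in age-matched transgenics. Calculate composition as N(X+ and M+)/N(X+) and coverage as N(X+ and M+)/N(M+), where N counts cells. Identical populations must give matching fractions, including across stages when the native pattern changes. The converse does not hold, so measuring f itself requires an antibody against a region absent from the fusion.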